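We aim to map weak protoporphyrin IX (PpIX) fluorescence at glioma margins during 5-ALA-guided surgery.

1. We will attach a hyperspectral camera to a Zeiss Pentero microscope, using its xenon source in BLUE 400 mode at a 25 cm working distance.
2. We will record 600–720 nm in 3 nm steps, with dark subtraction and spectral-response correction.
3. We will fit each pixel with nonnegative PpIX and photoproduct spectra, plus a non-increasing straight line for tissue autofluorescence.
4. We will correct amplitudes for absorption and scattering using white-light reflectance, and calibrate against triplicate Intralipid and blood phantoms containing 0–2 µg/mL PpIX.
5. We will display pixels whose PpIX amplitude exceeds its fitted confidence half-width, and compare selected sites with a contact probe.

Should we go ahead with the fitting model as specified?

At a weak margin, background can outweigh PpIX, so I care most about what the fit does with light it has no component for. Dark subtraction handles detector offset, and the response and reflectance corrections address sensitivity and attenuation. None of them identifies where an unexpected spectral feature came from.

The porphyrin itself is one source. Conversion to photoproducts under illumination is already covered. However, PpIX can also emit near 620 nm as well as the familiar 635 nm, depending on its chemical surroundings, and 5-ALA can yield uroporphyrin and coproporphyrin that emit nearby. The shorter peak may matter most in weakly fluorescent tissue. A single PpIX spectrum would leave it to be shared between the baseline and the main peak, biasing the amplitude. Intralipid phantoms need not reproduce that mixture.

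Then there is the lamp. Xenon produces plenty of red and near-infrared light, and any that escapes the excitation filter can reflect from tissue into the camera. Filtering adequate for the surgeon's eye may be inadequate near 720 nm, where the eye is very insensitive. Blood absorbs little there, so the leakage would return efficiently. A non-increasing line cannot follow a rising tail, leaving the photoproducts or the PpIX band near 705 nm to absorb it. I cannot tell whether this microscope leaks appreciably, but the result could be apparent PpIX in normal brain.

I am less concerned about the straight line as an approximation to autofluorescence alone, which generally declines across this window. The 3 nm steps are also fine for bands this broad. The display rule offers little protection, though, because a fitted confidence interval assumes the model is right, and a systematic false amplitude can pass it. A contact probe with its own illumination could expose lamp artifacts, but only at the sampled sites, and it could share an incomplete porphyrin model.

I am fairly confident that the model is too restrictive for weak signals, so I would revise it before going ahead. I would add a 620 nm emission component, and record a nonfluorescent reflectance standard in BLUE 400 at 25 cm, including any measured leakage as another fitted background. The planned zero-PpIX phantoms should then map as essentially blank.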